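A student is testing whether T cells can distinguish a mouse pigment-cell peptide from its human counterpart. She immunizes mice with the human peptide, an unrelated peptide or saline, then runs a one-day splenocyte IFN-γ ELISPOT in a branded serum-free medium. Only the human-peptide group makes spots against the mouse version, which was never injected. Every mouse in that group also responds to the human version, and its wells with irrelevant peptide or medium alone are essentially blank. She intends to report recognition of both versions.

**When can an unexpected signal in just one group come from the culture medium?**

It can happen when an immunogen primes cells that react to a component of a proprietary formulation, which may contain proteins despite being serum-free. Because the medium is in every well, the affected animals produce spots even when peptide is omitted. That pattern calls for testing the same cells in both the branded product and protein-free base RPMI.

**Does that explanation fit her plate?**

It does not. The responding animals' own cells stay silent in medium alone and with irrelevant peptide. Blank wells from the other groups would not have settled the matter, but blank wells from these very mice show that the spots depend on the peptide added. She can keep her medium and her data.

**How should she finish the analysis?**

She should subtract each animal's medium-only count from its count for each peptide version and compare the corrected values with those of the control groups. She can then report that immunization with the human peptide elicited responses to both versions.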